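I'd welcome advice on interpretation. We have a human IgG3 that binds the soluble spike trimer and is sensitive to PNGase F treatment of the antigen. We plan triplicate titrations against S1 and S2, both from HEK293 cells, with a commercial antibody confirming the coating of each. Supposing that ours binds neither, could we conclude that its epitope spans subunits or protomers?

Most people would first wonder whether the proteins had stuck to the plate, but your coating controls cover that. I'm more concerned that you would be reaching a location by elimination, with each large fragment answering for everything inside it.

A piece of protein can contain a binding site without displaying it usefully. Where the construct ends may affect what is exposed or how its sugars mature, though nobody has established either explanation. A control antibody vouches only for its own epitope.

Your S1 would be answering for both the N-terminal domain (NTD) and the receptor-binding domain. A misleading blank would have you announce an assembly-dependent epitope when one domain suffices. Your interpretation would remain possible, but unproven.

An antibody can give nothing on S1 and trimer-level signal on NTD, even when both are made in HEK293 cells. How often is unknown, as the evidence comes from few antibodies. Buy both domains and titrate them alongside S1, S2 and trimer, keeping your antibody as IgG3. If all fragments fail, map directly in the trimer.

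If a domain binds, knock out every N-linked site in it separately, including complex-type sites. Divide each mutant's area under the curve by the wild-type area, and take decreases as candidate contacts. Repeat those knockouts, singly and together, in the soluble trimer before assigning the epitope.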